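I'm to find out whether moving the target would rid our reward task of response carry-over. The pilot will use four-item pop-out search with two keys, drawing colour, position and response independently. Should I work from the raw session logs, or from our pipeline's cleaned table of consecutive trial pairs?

Colour repeats shouldn't masquerade as response repeats, since they're drawn independently. What bothers me is declaring an influence gone after looking at one delay. Where several past events contribute, the latest needn't represent the rest.

Here the pairs table would hide everything older than one trial. In sparse search, response priming can look wholly tied to position at lag one, yet appear elsewhere from two or more trials back. The evidence is thin and the cause unknown, but I could end up certifying a task that still has carry-over.

So I'll take the logs and code lags one to eight before dropping trials. I'll fit them together, estimate the different-position benefit at lag one and over a preset window of older lags, and test the difference. I'll also compare, by AIC, priming that fades with distance against complete transfer and none. I'll say that moving the target suffices only if both estimates exclude a benefit large enough to matter to us.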